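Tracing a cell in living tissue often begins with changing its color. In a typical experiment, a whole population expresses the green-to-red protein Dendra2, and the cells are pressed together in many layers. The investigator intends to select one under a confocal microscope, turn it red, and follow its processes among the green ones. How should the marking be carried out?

Choose the conversion light by comparing side views in a spare specimen. Conventional 405 nm light can mark cells above and below the target, whose processes may then be mistaken for its own. The alternative is primed conversion, in which blue light primes the protein and red light converts it. This can single out one neuron in larval zebrafish spinal cord on an unmodified confocal.

Fit a 60x NA 1.30 silicone objective and place the target near the coverslip. Apply 473 nm (2–4 µW) and 635 nm (1–2 mW) simultaneously, measuring power at the sample. Scan a circle 4–5 µm across at 2 µs per pixel for several seconds to a minute. In shallow gel, the resulting zone is about a third as thick as with 405 nm, but it widens with depth and may differ in tissue.

Convert several cells by each method at the working depth, to equal, unsaturated red brightness. When both leave neighbors clean, retain 405 nm. When both spread, try a shallower target. When only primed conversion is clean, adopt it.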